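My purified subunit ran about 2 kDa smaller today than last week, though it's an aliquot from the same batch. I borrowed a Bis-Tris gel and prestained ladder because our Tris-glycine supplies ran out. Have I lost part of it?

Probably not. A 2 kDa shift is well within what you'd expect from changing both the gel and the ladder. Proteins migrate differently in Bis-Tris and Tris-glycine systems, and the dyes on prestained markers make their apparent sizes depend on the buffer. The same ladder can even read differently in MES and MOPS.

Look up the manufacturer's chart for that ladder with your gel and running buffer, then estimate the size again. That may remove the discrepancy altogether. If you still have one sharp band of the usual intensity, with nothing new beneath it, I'd carry on using the protein.

If the next experiment depends on intact ends, there are a few ways to check:

- Run this aliquot beside a freshly thawed one on the same gel, with identical sample buffer, fresh reducing agent and the same heating. Use an unstained ladder if you can. If they run together, this aliquot hasn't been noticeably clipped.
- Blot for a terminal tag, if there is one, remembering that it only reports on that end.
- Get an intact mass measurement if you need a definitive answer.

I'd only suspect proteolysis if you see a doublet, a lower band that grows with time, or a difference between adjacent lanes. In that case, switch to a fresh aliquot and add protease inhibitors.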